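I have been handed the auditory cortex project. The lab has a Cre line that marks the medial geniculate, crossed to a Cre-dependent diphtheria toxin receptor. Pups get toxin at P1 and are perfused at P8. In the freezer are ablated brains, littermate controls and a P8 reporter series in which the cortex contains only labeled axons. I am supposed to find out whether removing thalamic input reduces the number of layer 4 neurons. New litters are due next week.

First I need reporter brains from P1, including auditory cortex, because that is when the toxin finds its targets. Recombination lasts, but fluorescence may not, so the P8 series cannot clear any layer. Little receptor is needed for killing, and I will list even faint populations as candidates.

Next I will stain for dying cells and microglia every day through P8. Unintended death can crest five or six days after dosing and be gone a day later. That timing rests on one other driver, so I must measure ours.

I will count every layer in strips of fixed width and report 100 × ablated / control, against toxin-treated Cre-negative littermates. Only layers dark at P1 qualify as specificity controls.

If a cortical population is labeled, I need two more lesions, made by electroporating the receptor into embryos and dosing at P1. One will target thalamus alone, and the other that cortical population alone. I can credit a layer 4 deficit to the thalamus if the first reproduces it and the second does not.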